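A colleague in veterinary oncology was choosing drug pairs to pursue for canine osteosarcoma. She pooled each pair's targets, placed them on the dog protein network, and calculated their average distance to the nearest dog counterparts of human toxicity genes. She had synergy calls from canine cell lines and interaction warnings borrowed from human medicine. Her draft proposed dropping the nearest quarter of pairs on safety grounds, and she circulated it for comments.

The detail that stands out is that distance was measured only to toxicity genes. In human cancers, synergistic pairs lacking warnings tend to have smaller raw separation than antagonistic, flagged pairs from toxicity and disease genes together. Her filter could discard the very candidates she wants.

Whether this carries over to dogs is unknown. She should repeat the calculation with osteosarcoma genes, unrelated sets, and random targets of matching number and degree. If the same pairs are near everything, their nearness says little about harm.

I recommend replacing the filter with a random walk on canine STRING edges scoring over 400, restarting at the pooled targets with probability 0.5. She should sort the converged non-seed probabilities and keep genes above the point farthest from the line joining the curve's ends. Positive-tailed preranked enrichment then scores disease and toxicity sets separately.

Before excluding anything, she should use rank-sum tests to confirm that synergistic pairs score higher for osteosarcoma, and flagged pairs for liver injury and general toxicity. Cardiac and neurological toxicity can stay reversed even after propagation, so neither should drive exclusions.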